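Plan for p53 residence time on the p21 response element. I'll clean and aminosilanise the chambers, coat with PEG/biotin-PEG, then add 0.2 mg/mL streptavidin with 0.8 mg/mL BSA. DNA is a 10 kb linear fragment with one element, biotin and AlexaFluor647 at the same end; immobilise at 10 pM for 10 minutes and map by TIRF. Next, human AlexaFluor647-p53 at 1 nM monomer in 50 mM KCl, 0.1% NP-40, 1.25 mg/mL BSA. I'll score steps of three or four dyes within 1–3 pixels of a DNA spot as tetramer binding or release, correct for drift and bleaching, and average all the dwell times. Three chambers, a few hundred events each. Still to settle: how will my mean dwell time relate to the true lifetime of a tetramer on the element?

The mean will probably underestimate the lifetime on the element, perhaps severalfold or more, because it pools specific binding with shorter events that I can't distinguish by position.

A tethered 10 kb fragment is about 3.4 µm long but forms a moving coil a few hundred nanometres in radius. At roughly 100–150 nm per pixel, p53 bound almost anywhere on it will fall within my window. Steps of three or four dyes identify a tetramer, but not what it has bound.

Could binding elsewhere be rare enough to ignore? For the slide, possibly. PEG, BSA and NP-40 should keep sticking low, and I can measure what remains in equal-sized windows without DNA. They won't prevent binding to the rest of the fragment, though. p53 binds nonspecific DNA readily through its basic C-terminal domain, especially at salt as low as 50 mM KCl, and there are roughly 10,000 overlapping nonspecific positions for one element. Sliding will deliver some tetramers to the element, but many will leave without reaching it.

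Every scored event counts equally in the mean. For illustration, if 80% were nonspecific and lasted 1 s, and 20% were specific and lasted 20 s, I would get 4.8 s, about fourfold too short. Drift and bleaching corrections won't fix that, and all three chambers will share the bias.

I'll therefore run the same fragment with the element scrambled, under identical conditions, and compare event rates per DNA and dwell-time survival curves. The control will constrain the background components in a mixture fit. A slower component that depends on the element, corrected for bleaching, will be my lifetime estimate, although it will still include some sliding before release. If the curves don't separate, I'll shorten the DNA to a few hundred base pairs to reduce the nonspecific contribution.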